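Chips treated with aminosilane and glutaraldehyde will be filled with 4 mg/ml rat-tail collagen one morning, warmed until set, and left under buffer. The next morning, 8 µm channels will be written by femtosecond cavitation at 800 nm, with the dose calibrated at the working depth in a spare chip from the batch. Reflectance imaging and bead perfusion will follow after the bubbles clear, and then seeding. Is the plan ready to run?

Whenever a shape is made by a passing force, ask whether the material can keep it afterwards. A bubble holds a lumen open only briefly, and then the walls must take over. Collagen written straight after gelation fails at this handover and closes, probably because its network is still too weak.

That failure requires a fresh gel, so count the hours. From one morning to the next is about 24, all spent hydrated. At that age, rat-tail collagen of this concentration holds perfusable channels of this width. The spare chip is equally old, so its calibration applies to the others.

The plan can run unchanged. Find the cavitation threshold in the spare, choose a dose that gives about 8 µm, write the chips, and seed after the scheduled imaging and bead test.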